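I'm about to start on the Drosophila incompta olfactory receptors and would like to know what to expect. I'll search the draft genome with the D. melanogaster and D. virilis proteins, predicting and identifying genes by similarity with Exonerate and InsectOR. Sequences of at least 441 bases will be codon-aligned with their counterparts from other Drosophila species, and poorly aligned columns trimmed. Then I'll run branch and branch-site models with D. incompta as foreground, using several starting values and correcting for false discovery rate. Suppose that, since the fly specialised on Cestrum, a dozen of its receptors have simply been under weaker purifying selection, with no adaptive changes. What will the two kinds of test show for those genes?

The first thing I notice is that these are similarity-based predictions from a draft genome, and the draft species is also your foreground. A wrong exon boundary or short frameshifted stretch would look like a burst of amino acid changes on exactly that branch, and the branch-site test is sensitive to that. But such errors would have to survive both codon alignment and trimming, and you have protein guides from two species, including the more closely related D. virilis. That could leave an occasional bad gene, recognisable by selected sites bunched beside a gap or splice junction, but I wouldn't expect it to change the pattern across a dozen receptors.

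So what does relaxation do in each test? The branch model asks whether dN/dS, or ω, averaged over the gene, differs on the D. incompta branch. Weaker purifying selection lets more amino acid changes fix, so foreground ω should rise towards one. As a rough illustration, you might see 0.3–0.6 against a background of 0.1–0.2. Genes with a substantial shift and enough substitutions should be significant after correction. Some may miss, particularly if the relaxation is mild or recent, or the sequence is near your 441-base cutoff, which is only a little over a third of a typical receptor.

The branch-site test asks whether some foreground codons have ω above one. Its standard null already lets previously constrained sites become neutral on that branch, so it can absorb relaxation. Allowing ω above one should add little, leaving likelihood ratios near zero and no convincing positively selected sites.

I'd therefore expect elevated ω, generally still below one, in the branch models, and no significant branch-site results for all or nearly all twelve. That is the pattern relaxed constraint should give, and the significant branch results should not be read as evidence of adaptation to Cestrum.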